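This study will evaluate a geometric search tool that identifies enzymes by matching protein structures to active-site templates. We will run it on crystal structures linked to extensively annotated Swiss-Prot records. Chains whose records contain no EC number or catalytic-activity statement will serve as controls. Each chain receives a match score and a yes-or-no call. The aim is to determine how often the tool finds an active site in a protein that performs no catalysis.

Some controls may be enzymes whose activity is documented in other fields, so pooling them could overstate the tool's error. Blind to match scores, we will use names, families, Gene Ontology terms and cautions to sort every control into explicit enzyme, likely enzyme, supported nonenzyme or uncertain, checking for inactive relatives first. Nonenzyme status will require a known noncatalytic role and no sign of catalysis.

We will compare scores and hit rates across these groups, since excess hits in the first two suggest faulty labels. Error will be reported on supported nonenzymes, both alone and pooled with uncertain chains.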